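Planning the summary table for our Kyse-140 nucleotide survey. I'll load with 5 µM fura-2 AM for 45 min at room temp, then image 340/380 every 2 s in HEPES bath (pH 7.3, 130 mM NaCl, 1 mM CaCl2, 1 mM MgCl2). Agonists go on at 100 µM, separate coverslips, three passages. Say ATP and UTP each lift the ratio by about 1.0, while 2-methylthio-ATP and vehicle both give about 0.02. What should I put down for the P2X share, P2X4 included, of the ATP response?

Let's start with what each agonist sees. UTP activates P2Y receptors and essentially spares P2X, so its matching ATP suggests P2Y2. That alone would not exclude P2X, because the responses could share a ceiling. The more useful result is 2-methylthio-ATP, which at 100 µM should activate most P2X receptors, including P2X4 at least partially, yet matches vehicle.

Could P2X4 be admitting sodium unseen? It is quite calcium-permeable, with calcium carrying roughly a tenth of its current. With 1 mM outside, we have a steep inward gradient. Fura-2 buffers some calcium, but clearly reports the ATP response. A tiny current could escape us, but a channel that raises no measurable calcium cannot supply much of that response.

Could the bath or handling silence the channels? Magnesium binds nucleotide and acidity inhibits P2X4, but 1 mM magnesium and pH 7.3 in HEPES are ordinary conditions under which it works. ATP released during loading and washing could desensitise receptors, though this mainly concerns P2X1 and P2X3 and is unlikely to erase a substantial P2X4 response. Separate coverslips prevent one agonist from desensitising the cells to the next.

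We can enter "P2X contribution, including P2X4: none detected, approximately 0% of the calcium response to 100 µM ATP; response consistent with P2Y2." The vehicle-corrected signal is about zero against 0.98 for ATP, with the detection limit set by our scatter. A footnote should say that this does not establish absence of P2X protein or test P2X7 at the higher ATP concentrations it needs.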